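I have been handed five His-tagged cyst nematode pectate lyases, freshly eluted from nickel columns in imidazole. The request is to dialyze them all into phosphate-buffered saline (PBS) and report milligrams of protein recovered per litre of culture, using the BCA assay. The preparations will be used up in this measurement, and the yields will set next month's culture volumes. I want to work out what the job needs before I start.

The usual approach is to put every enzyme into PBS, and its flaw appears when the next step is a test on leaves. There is a nematode pectate lyase that macerates *Nicotiana benthamiana* in hours in pH 3.8 buffer but leaves only faint yellow lesions after a week in PBS. If I were scoring leaf damage, I would find each optimum, dialyze each enzyme into a phosphate-free buffer near it, and infiltrate beside that buffer alone.

These samples, though, are only going into a protein assay. BCA colour develops when protein reduces copper in an alkaline reagent, so the enzyme does not have to digest anything. The flaw does not touch this job. PBS is compatible with the reagent, and sharing it lets one standard curve serve all five samples.

My steps will be these.

1. I will dialyze each eluate in the cold against at least 100 volumes of PBS, with three changes, to remove imidazole that could interfere with the assay.
2. I will spin out any precipitate and record each recovered volume, since yield depends on volume as well as concentration.
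3. I will prepare bovine serum albumin standards from 0.025 to 2 mg/mL in PBS, plus a PBS blank.
4. I will mix 50 parts of reagent A with one part of reagent B, then add 200 µL to 25 µL of each standard or sample, in triplicate.
5. I will incubate the plate for 30 minutes at 37 °C, cool it, and read absorbance at 562 nm.
6. I will subtract the blank and read concentrations from the curve, diluting and repeating any sample above its range.
7. I will multiply each concentration by its dilution factor and recovered volume, then divide by the litres of culture.

All five enzymes go into PBS today, as requested.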